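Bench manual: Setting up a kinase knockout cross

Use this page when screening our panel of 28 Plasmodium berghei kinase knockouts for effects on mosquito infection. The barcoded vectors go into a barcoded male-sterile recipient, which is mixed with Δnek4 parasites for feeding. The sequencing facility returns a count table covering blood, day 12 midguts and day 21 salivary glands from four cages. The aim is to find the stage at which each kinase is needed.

These counts arise from parasites carrying one recipient barcode and one kinase barcode, so inheritance predicts an even split throughout.

1. Choose Δhap2, because sterility mutations can have effects beyond fertilization. Δmap2 gives a reliable 50% in blood but a reduced, widely varying share in oocysts and gland sporozoites.
2. Pilot through to glands, since this advice has limited support and blood cannot reveal the problem.
3. Plot recipient / (recipient + kinase) reads by cage and stage, because averages conceal scatter.
4. Replace the recipient if mosquito values drop or spread beyond those in blood, since its defects could distort kinase scores.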